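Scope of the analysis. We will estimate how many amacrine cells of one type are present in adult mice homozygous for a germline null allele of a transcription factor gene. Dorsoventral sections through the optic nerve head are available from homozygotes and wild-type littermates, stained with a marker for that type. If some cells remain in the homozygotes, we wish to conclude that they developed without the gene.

A surviving cell is evidence of development without a gene only if it lacked that gene while it was forming. Conditional knockouts do not guarantee this. With Rx-cre and floxed Nfia, for instance, protein loss can be complete across large nasal areas and incomplete elsewhere, and the AII amacrine cells left behind still contain NFIA. Such material calls for oriented tissue and protein staining of the survivors.

Our animals inherit the null allele from both parents. Every cell has lacked a functional copy since fertilisation, so there is no recombination to escape, no late deletion, and no region more thoroughly deleted than another. The existing sections are therefore suitable.

Marker-positive cells will be counted blind to genotype at matched dorsal and ventral distances from the optic nerve head. Counts will be expressed per millimetre of section and averaged to give one value per mouse, and the homozygote mean will be given as a percentage of the wild-type mean. Cells present in homozygotes will be reported as having developed without the gene.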